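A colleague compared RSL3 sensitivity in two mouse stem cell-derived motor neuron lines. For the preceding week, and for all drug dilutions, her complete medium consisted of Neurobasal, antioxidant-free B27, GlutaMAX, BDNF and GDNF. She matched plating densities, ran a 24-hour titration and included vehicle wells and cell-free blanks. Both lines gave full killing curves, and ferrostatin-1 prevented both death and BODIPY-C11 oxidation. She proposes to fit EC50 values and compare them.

The usual approach is to fit curves obtained in the routine culture medium, and its weakness is that the medium can itself protect the cells. This arises when a recipe includes a thiol additive such as β-mercaptoethanol, or when some carries over from an earlier feed. That additive can blunt RSL3 killing despite antioxidant-free B27, even though the drug acts downstream of cysteine supply. Reports of the effect vary, so anyone using it should check by treating cells with and without it.

Her complete recipe has no such additive. The cells spent a week in that medium, and the drug was diluted in it too. There is nothing to withdraw and no reason to request an extra arm.

She should proceed as proposed. For each line, she calculates percent viability as 100 × (treated − blank) / (vehicle − blank), fits it against log concentration, and compares EC50 values across independent differentiations. The rescue and lipid oxidation controls support calling the death ferroptosis. A reproducibly lower EC50 identifies the more sensitive line under these conditions.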